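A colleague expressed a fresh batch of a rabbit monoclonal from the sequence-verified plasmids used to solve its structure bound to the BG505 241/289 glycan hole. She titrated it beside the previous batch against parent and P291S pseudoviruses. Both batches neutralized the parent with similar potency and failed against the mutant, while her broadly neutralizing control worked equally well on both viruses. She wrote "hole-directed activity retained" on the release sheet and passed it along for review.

The plasmids encode an antibody whose footprint has already been determined structurally, and that settles the interpretation. P291S escape can mislead when it is used to identify an unknown epitope, because neighboring C3/V4 antibodies are blocked as well. Immune plasma or an unmapped clone would therefore need separate knock-ins and C3/V4 mutants. This batch contains one known antibody, and the assay only asks whether it behaves as before. Her comparison and control answer that question. Approve the release sheet as written, with no additional mapping.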